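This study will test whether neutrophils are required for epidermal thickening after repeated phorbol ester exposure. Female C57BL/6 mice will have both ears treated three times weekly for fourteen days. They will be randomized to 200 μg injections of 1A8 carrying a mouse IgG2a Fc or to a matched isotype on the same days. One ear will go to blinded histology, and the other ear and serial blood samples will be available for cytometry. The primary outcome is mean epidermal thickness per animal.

**Prerequisite.** Thickness will be interpreted only after monocyte numbers are assessed. Complete neutrophil removal is insufficient, because this antibody can cause monocytosis that might obscure or mimic an effect.

**Measurements.** We will count both populations per microliter at baseline, 24 hours after injections and before redosing, and per ear on day fourteen. Gating will use CD45, CD11b, Ly6C, Siglec-F and blood CD115, as Ly6G will be occupied. Frequencies will not inform decisions.

**Decision rule.** Depleted-to-control ratios will carry 95% confidence intervals. Monocytes will be declared stable only if blood and skin intervals fall within margins set beforehand from control variability. An increase will trigger replication with rat 1A8 against inflamed rat IgG2a controls. That cohort must show sustained neutrophil reduction and stable monocytes. Because rat antibody can perform poorly in this strain, genetic neutropenia is the fallback, under identical criteria.

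**Inference.** Reduced thickening under both regimens will support a neutrophil role. No effect under either, despite substantial skin depletion, will count against one. A rat-only effect will suggest monocyte compensation, and a murinized-only effect will be reported as unresolved.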